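The S94A mutant of the gene regulator YAP is supposed to reveal which responses need its partner TEAD. From my reading, it also weakens association with another partner, SRF. In mammary cells it can abolish responses that depleting TEAD actually increases. A supposedly selective tool misassigns the blame when the altered surface has several users.

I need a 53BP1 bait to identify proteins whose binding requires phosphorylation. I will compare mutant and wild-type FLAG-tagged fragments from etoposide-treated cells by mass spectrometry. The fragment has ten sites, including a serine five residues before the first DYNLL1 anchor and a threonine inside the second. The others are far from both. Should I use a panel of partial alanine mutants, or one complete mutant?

My bait would also be altered on an occupied surface, so a missing protein could have two explanations. Phosphate removal is my intended change, as TEAD removal is for YAP, and DYNLL1 stands where SRF does. DYNLL1, and perhaps proteins that accompany it, could land wrongly on my list of phosphate-dependent binders.

I choose the panel. Replacing the upstream serine reduces DYNLL1 binding although it spares the anchor, probably by disturbing the longer bound strand, and replacing the threonine too reduces it further. My main bait will lose only the eight outside sites, keeping each anchor, at least five residues before it and a short stretch after. Three more baits will change the serine, the threonine and both. I will measure DYNLL1 recovery with and without etoposide, since unchanged wild-type binding would point to the substitutions themselves.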